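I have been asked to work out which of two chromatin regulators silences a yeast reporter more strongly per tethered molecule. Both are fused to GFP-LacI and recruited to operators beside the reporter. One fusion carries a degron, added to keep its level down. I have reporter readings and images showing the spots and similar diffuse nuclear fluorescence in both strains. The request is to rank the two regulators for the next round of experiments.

I cannot assume that matching nuclear levels means matching recruitment. Degradation can strip bound molecules, so Kd,app = (koff + kdeg)/kon, and the degron fusion could look like a poor silencer simply because fewer copies are there. Below saturation, the gap might be tenfold or more. That estimate rests on one degron, so I will measure it by comparing background-subtracted spots at equal nuclear fluorescence. If they differ, I will rebuild the fusion without the degron, use a weak promoter, and rank silencing at matched spot intensity.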